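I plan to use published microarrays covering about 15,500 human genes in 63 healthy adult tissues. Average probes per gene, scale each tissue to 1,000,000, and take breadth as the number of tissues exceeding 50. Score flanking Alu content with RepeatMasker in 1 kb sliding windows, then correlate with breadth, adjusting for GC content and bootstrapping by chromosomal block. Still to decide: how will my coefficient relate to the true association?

I first think about what else the probes bind. Labelled human RNA contains abundant Alu sequence, so an Alu-containing probe could light up in every tissue, and Alu-rich genes are likelier to have one. That would inflate the correlation. Expression probes are normally designed to avoid repeats, though, and averaging dilutes the exceptions, so I doubt enough genes are affected to drive it. Dropping probes that overlap repeats would check this.

Scaling also does more than equalise arrays, because a few dominant transcripts in a tissue push other genes down. That should shift breadth by only a few tissues out of 63, largely preserving the ranking.

The cutoff matters more. The mean scaled value is about 65, so 50 will miss weakly expressed ubiquitous genes, and breadth will partly reflect abundance. Since true breadth and abundance are positively related, this should alter the coefficient's size without reversing it.

I'd expect the coefficient to have the right sign, probably modestly positive, and to be somewhat weakened by probe noise, thresholding and the sparse Alu counts in 1 kb windows. It isn't a strict lower bound, because abundance may contribute, so I'd also try lower cutoffs. The block bootstrap will capture sampling uncertainty but won't correct that attenuation.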